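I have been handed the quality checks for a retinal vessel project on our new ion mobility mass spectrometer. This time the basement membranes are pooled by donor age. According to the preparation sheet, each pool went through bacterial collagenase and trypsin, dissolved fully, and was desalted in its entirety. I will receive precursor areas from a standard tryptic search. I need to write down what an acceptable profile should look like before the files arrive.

My instinct is to excuse weak collagen IV, since the search misses collagenase fragments. But nothing was discarded, so the resistant NC1 domains remain and probably give strong peptides on this instrument too. I should expect a leading component, somewhere around an eighth to a fifth of matrix signal.

I will calculate 100 × summed collagen IV area / total matrix area and look for α1:α2 near 2:1. Low values will send me back to solubilization and NC1 peaks. Support for that range is slim, so our replicates must set the tolerances.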